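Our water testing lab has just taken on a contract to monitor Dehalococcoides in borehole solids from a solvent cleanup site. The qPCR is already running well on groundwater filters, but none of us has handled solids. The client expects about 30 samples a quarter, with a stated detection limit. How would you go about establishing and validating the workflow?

I'd keep your qPCR and validate a bead-beating extraction on the site's own solids, since recovery will set your detection limit. Start with DNeasy PowerSoil Pro at 0.25 g, or PowerMax Soil at 5 to 10 g if the client's limit demands it.

- Agree on sampling first. Request core interiors in sterile tubes, shipped cold overnight, then homogenize and freeze aliquots at -80 °C. Dry a separate portion for moisture, handling solvent-laden material in a fume hood.
- Spike target-free sand and clay from the site with a quantified Dehalococcoides culture at three levels, in triplicate, on three days. Reasonable starting goals are recovery above 20% and replicates within threefold.
- Before fixing the method, also try washing cells off in phosphate buffer and lysing them without the solids. Sediment in the bead tube can lose more DNA than its attached cells contribute. This doesn't hold everywhere, so compare both ways for each material, checking native 16S yield too, since spikes detach more easily.
- Establish the detection limit as the lowest spike detected in at least 19 of 20 complete extractions, and the quantification limit from precision. With 0.25 g, 100 µL eluate and 5 µL template, three copies per reaction means 240 copies/g before losses, so expect thousands in practice.
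- Add a non-native whole-cell control to every sample, and include a blank, matrix spike and duplicate per batch.
- Check inhibition with a tenfold dilution. Poor recovery without inhibition suggests adsorption to clay, so try a phosphate-buffered kit such as FastDNA SPIN for Soil.

Report copies per gram dry weight with recovery and sample-specific limits, and promise no limit until the spikes are done.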